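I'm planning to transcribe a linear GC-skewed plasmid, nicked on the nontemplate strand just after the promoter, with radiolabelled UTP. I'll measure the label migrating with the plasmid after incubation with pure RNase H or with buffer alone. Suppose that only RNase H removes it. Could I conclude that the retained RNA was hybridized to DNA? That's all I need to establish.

Ordinary RNA decay during incubation would be the usual objection, but it would affect your buffer control too.

Your construct is one in which an evicted strand can become occupied elsewhere and stay away after the intruder has gone. Beyond a nontemplate nick, the DNA flap often pairs with itself, probably through hairpins. RNase H can then leave a template gap, so that S1 cuts more and yields a nick-ended fragment and a downstream smear.

This may well happen in your tubes, but it misleads only when the measurement depends on the DNA closing again. Your label is in the RNA, which is lost whether the flap reanneals or stays folded. Since RNase H specifically digests RNA paired with DNA, your conclusion would hold. Run the comparison as planned.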